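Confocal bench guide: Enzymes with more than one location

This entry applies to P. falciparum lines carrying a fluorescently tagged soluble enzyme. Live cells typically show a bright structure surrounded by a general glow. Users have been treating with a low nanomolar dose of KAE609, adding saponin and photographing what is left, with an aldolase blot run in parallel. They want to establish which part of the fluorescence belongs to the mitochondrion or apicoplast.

1. Grow synchronized parasites to about 30–34 h after invasion in normal-sodium medium. Rings and low-sodium-adapted cells are not sensitized by PfATP4 inhibitors, and it is unknown whether 1 µM overcomes this.

2. Test your saponin lot by blot. It must release aldolase from treated cells while sparing vehicle controls, because lots do not all behave alike.

3. Incubate matched aliquots of roughly ten million infected cells for 2 h with vehicle, 100 nM or 1 µM KAE609. This choice matters most. A cytosolic enzyme can remain partly trapped at 100 nM even when aldolase is gone, yet leave entirely at 1 µM. A dose based on growth inhibition may be ten to a hundred times too low, inflating the fluorescence you score as organellar.

4. Include a leaderless version of the tagged enzyme if possible. Its complete disappearance shows that your particular protein can get out.

5. Bring each aliquot to 0.05% saponin with the drug still present, then wash twice in PBS to remove released protein.

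6. Settle the unfixed cells on poly-lysine and image within about 15 minutes, keeping settings identical so that samples are comparable. Include soluble luminal markers to identify organelles and show that they are intact.

7. Blot parallel pellets, dissolved in 2% SDS, for aldolase and EXP2. EXP2 should remain, although it says nothing about organelle integrity. If aldolase also remains, examine staging and saponin before adding more drug. Correcting for residual aldolase will not fix the bias.

8. Draw conclusions from the 1 µM images. Diffuse glow should vanish, whereas mitochondrial and apicoplast fluorescence can persist. If signal is still declining between doses, test more concentrations for a plateau before giving percentages.

9. Revalidate for resistant lines, other organelles or large complexes. The recommendation rests on tagged isoforms of a single enzyme, and the lowest adequate dose is unknown.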